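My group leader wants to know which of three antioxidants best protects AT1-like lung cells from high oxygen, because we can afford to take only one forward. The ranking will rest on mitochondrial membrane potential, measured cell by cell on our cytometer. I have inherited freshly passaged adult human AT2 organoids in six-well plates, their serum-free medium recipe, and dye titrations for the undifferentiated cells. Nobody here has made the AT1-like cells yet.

I cannot rank protection if preparation has already damaged the mitochondria. The obvious route is to withdraw Wnt activators and growth factors and inhibit LATS. It gives strong markers, but adult organoids can become small, vacuolated and very hard to dissociate intact. AGER is induced without withdrawal, so I will put the inhibitor into complete expansion medium.

1. I will expand the organoids for about ten days, setting aside domes for a pilot.
2. I will add TRULI while keeping CHIR99021, the growth factors and our usual inhibitors. My starting dose of 10 µM is borrowed from other protocols.
3. I will feed every two to three days for seven days. Darker, denser organoids and some attachment to the plastic are expected.
4. At harvest, I will break up the domes in about 1 mL of TrypLE per well and incubate at 37°C.
5. Every four minutes I will pipette and inspect, stopping when most cells are single. Untreated organoids take two to four minutes, but these may need thirty.
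6. I will quench with 10 mL of cold wash medium, spin at 400 × g for five minutes, and wash again if matrix remains.
7. Since AT2 cells will still be present, I will identify my targets by AGER. I will rewarm the cells before loading the potential dye.

The pilot matters because the health advantage is judged from morphology, growth and handling, with no measured viability gain. The approach was also established with heregulin-1 in place of EGF, so I must check our formulation. I will choose dose and digestion time by live AGER-positive singlets per dome, and compare the suspension with intact organoids stained for AGER and SFTPC in case fragile cells or epitopes disappear.

Only after seeing a clear uncoupler response will I test the antioxidants. My recommendation will apply to largely transitional cells, and I will say so.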